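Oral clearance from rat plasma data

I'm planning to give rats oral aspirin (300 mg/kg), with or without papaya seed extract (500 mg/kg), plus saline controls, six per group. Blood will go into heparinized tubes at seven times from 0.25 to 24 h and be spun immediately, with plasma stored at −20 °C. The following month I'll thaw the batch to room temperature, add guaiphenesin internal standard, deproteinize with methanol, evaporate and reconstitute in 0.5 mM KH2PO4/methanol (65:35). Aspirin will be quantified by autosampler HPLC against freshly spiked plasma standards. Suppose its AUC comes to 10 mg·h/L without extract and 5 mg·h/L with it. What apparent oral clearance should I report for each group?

Let's put the arithmetic up first. Apparent oral clearance is dose divided by AUC, so 300/10 gives 30 L/h/kg and 300/5 gives 60 L/h/kg. For those to hold, the aspirin we measure must be what was present when we drew the blood.

Now we follow the tube. Rat plasma esterases hydrolyse aspirin to salicylate, and heparin does not stop them. Spinning immediately removes cells but leaves those enzymes. The half-life in unprotected plasma is roughly tens of minutes to a few hours, depending on temperature. Freezing at −20 °C slows hydrolysis without reliably stopping it for a month, and we then thaw the whole batch to room temperature before adding methanol. Further loss can occur in the autosampler.

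Does anything correct for this? Guaiphenesin does not share the hydrolysis, and fresh standards miss the storage and thaw. Losing half or more is plausible. With half lost, the true clearances would be 15 and 30 L/h/kg. Even the twofold ratio survives only if both groups lose the same fraction and their concentrations remain quantifiable.

So we should not report 30 and 60 L/h/kg as the rats' clearances. Both are probably substantial overestimates, and these data cannot supply the correction. We should collect into chilled fluoride tubes, spin cold, promptly acidify or precipitate the plasma with acidified solvent, store at −80 °C and assay soon with a cooled autosampler. We should also measure salicylate and carry QCs spiked on collection day through the entire process.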